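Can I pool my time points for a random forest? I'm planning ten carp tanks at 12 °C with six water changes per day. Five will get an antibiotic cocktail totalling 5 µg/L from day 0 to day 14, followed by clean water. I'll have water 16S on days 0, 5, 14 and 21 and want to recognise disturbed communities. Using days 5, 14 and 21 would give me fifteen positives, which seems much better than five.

Pooling everything after the first dose is common, but ten of your fifteen positives could look like controls. At your dose the shift can take two weeks to show clearly, and a week of washout removes roughly two thirds of it. For each date, compare treated-to-control Bray–Curtis distances with those among controls. Check for taxa that stay depleted too, since fading doesn't establish recovery. Try basing labels on those comparisons, with the rules set on training tanks only. Start with confirmed day-14 positives, and hold back days 5 and 21 until checked.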